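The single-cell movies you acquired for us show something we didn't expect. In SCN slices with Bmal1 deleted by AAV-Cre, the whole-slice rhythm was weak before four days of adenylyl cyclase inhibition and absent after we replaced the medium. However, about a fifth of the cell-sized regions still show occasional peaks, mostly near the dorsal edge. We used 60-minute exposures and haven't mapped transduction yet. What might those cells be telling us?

My first bet is that those cells escaped Cre and still have BMAL1. Uneven transduction would explain both their clustering and the weak baseline rhythm, and after inhibition they may be too poorly synchronised to give a whole-slice signal. Their peak timing helps separate the possibilities:

1. Intervals near 24 hours suggest intact clocks, although isolated normal SCN neurons can also cycle intermittently. Some could be astrocytes, especially if Cre has a neuronal promoter.
2. Irregular intervals in BMAL1-negative cells suggest stochastic fluctuations, as occur in knockout SCN. Neighbours peaking together would hint at surviving local coupling.
3. Single-frame spikes suggest cosmic rays or noise, while peaks that follow the tissue edge suggest movement. Require a rise and fall over several frames, and apply the same detection to background regions.

Start with the existing movies, checking whether the same regions were rhythmic before treatment. Hourly exposures are adequate for this.

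Before fixing, take brightfield and any viral fluorescence images in the recording position so you can align the cells later. If possible, rinse thoroughly, move to fresh medium and record another week. Bmal1-null SCN often needs a second washout to restart after the cyclase inhibitor MDL-12,330A, so your quiet regions may yet recover, though this is uncertain after Cre deletion. Then stain for BMAL1, Cre and AVP, which will also show whether the regions lie within the dorsal SCN. I would hold off claiming BMAL1-independent rhythms until you have that map.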